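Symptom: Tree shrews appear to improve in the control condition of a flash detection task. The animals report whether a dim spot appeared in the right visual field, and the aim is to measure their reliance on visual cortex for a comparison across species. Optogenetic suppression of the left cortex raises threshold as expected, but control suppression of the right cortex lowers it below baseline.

Likely cause: Unilateral suppression can shift answers toward "seen" when ipsilateral to the spot and "unseen" when contralateral. Treating either side as neutral then exaggerates reliance on cortex.

Fix: Suppress each hemisphere alone and both simultaneously, keeping power per site constant. Include no-flash trials, and compare everything with unsuppressed performance. Once false alarms move oppositely for the two sides but normalize bilaterally, take the bilateral reduction in psychometric slope as the visual contribution. It may be modest.

Caution: This pattern comes from mouse touch, and reports conflict, so confirm it in your shrews.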